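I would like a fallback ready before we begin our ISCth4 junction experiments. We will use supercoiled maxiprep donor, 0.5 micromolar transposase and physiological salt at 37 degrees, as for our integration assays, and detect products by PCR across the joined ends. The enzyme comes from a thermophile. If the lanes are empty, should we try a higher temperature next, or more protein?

Both options leave untouched an assumption that your two assays want the same form of DNA. Each stage of a multistep reaction has its own physical requirements, and a setting that speeds a late stage can stall an early one. Adjusting other variables may then produce a long run of negatives.

In your plan, the supercoiling that helps integration is also present in the donor during end joining. Empty lanes are likely, and could lead you to discard good protein. Extra heat does not improve this enzyme, and above about 3 micromolar it aggregates in physiological salt without DNA.

Change the donor first. Although ISCth4 favours a supercoiled target, it makes detectable Figure-eight junctions with linearized donor and fails to with the supercoiled form. Nobody has established why. Choose a restriction enzyme that cuts once in the backbone, clear of both ends and their flanking DNA, and finish the digest before the transposase goes in. Keep your protein concentration and temperature as planned, and sample at several times. Run the same amount of uncut donor as a comparison, linearizing it after stopping the reaction so that both samples enter PCR in the same form.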